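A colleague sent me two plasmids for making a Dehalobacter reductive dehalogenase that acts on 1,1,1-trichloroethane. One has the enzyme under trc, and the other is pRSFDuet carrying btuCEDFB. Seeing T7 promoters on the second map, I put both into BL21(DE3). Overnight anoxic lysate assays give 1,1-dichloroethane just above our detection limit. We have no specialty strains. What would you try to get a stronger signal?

Transform both plasmids into DH5α. Letting the helper's map choose your host may have cost you severalfold in activity. Even the trc construct alone should be useful in DH5α, and the high-copy helper can approximately double cobalamin loading and activity with no T7 polymerase present. Leaky transcription might supply enough transporter, though that is unconfirmed.

Because the strain ranking comes from a single enzyme, run your present cells alongside, plus DH5α with an empty helper vector. Supplement and induce them identically, and keep whichever makes the most dichloroethane from equal amounts of cells.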